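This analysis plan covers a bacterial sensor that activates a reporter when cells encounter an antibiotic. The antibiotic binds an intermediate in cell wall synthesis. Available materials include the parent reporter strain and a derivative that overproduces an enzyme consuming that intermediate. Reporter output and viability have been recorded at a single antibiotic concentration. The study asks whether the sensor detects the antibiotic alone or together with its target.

The primary endpoint will be a drug-specific change in EC50, the half-maximal dose. Signal height is insufficient, because enzyme overproduction can suppress output generally without harming viability. We will add a target-accumulating mutant, which may be more informative, and collect complete subinhibitory dose curves. Each will be normalized to its own range and fitted to y = 100/(1 + (EC50/dose)^h), with slope h. Target dependence requires a shift that is absent for drugs activating this sensor through other targets. Findings elsewhere are inconsistent, so analysts should confirm any shift in independently constructed strains.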